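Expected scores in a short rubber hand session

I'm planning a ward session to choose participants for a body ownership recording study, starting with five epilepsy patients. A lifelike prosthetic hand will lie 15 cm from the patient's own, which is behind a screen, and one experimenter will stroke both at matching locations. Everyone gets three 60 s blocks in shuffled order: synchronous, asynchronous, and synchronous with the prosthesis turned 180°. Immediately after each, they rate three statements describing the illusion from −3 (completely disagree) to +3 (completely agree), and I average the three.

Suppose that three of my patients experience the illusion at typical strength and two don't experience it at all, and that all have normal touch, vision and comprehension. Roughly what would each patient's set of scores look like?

Let's follow the feeling from the stroke to the number. We start with seen and felt touch, which bind when timing and posture agree. A 15 cm gap is within the usual range. Could 60 s be too short? Onset typically takes roughly 10 to 30 s, so we would lose only unusually slow responders. Clear asynchrony, around half a second or more, breaks the timing match, while rotation makes the posture implausible.

Next, the feeling has to reach the rating. We ask immediately, so little is forgotten. Some could carry into the next block, but a minute of conflicting evidence should largely erase it. Simply seeing a plausibly placed hand can leave a little ownership during asynchronous stroking, so we expect that control to sit somewhat above the rotated one.

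Then the feeling becomes agreement with three statements. Where does no illusion land? Zero means neither agreeing nor disagreeing, and someone who felt nothing will disagree, so we put them near −3. Politeness or a literal reading of a touch-location statement could lift one item, but even a three-point rise adds only one point to our average, leaving it negative. Averaging also leaves behind the distinction between referred touch and ownership, though typical responders endorse both.

So, as rough illustrations in the order synchronous, asynchronous and rotated, we might see our three responders score (+2.3, −1.0, −2.0), (+2.0, −1.7, −2.7) and (+1.7, −2.0, −2.3). Our two nonresponders might score (−2.7, −3.0, −3.0) and (−2.3, −2.7, −2.7). Responders agree only in the aligned synchronous block, roughly three to four points above their controls, while nonresponders disagree throughout, with differences near zero. We could reasonably select patients who score at least +1 in the synchronous block and clearly lower in both controls.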